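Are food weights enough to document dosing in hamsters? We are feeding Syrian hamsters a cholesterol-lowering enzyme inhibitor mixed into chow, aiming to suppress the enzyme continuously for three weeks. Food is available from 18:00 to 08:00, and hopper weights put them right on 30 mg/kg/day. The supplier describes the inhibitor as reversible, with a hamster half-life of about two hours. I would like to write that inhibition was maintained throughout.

Measure plasma drug at 08:00 and just before food returns at 18:00, and hold off on that claim until you have both. Do this early and late in treatment, in both sexes if you use both, and compare the evening values with the concentration needed to inhibit the enzyme.

Hopper weights establish the amount eaten per day, but your animals go ten hours without any drug. The fraction surviving a pause is 0.5^(pause ÷ half-life), which for you is 0.5^(10 ÷ 2), or about 3%. They can be exactly on target and still have almost none circulating by evening. Hoarded chow, slow absorption, or retention in the liver could soften the drop, so treat that figure as an estimate and measure evening enzyme activity if you can.

If the low point is inadequate, move to a longer-lived inhibitor, a sustained-release formulation, or a pump. Doubling the drug in the chow adds only about two hours of cover and doubles peak exposure, so you could harm the animals overnight and still leave the afternoon uncovered.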